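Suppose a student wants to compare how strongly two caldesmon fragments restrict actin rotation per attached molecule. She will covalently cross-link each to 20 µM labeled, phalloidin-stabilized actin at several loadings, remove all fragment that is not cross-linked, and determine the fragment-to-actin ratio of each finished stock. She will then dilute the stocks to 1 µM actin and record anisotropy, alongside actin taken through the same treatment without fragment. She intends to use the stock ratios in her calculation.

**Question 1. When can an occupancy obtained with concentrated actin mislead you about a dilute assay?**

It can mislead when binding is reversible and occupancy is calculated from a Kd and Bmax fitted under other conditions. Those constants do not always transfer. A short fragment of cardiac myosin-binding protein C, for example, occupies dilute, labeled, stabilized actin at around half the level expected from more concentrated, untreated actin. The reason is unknown, but the consequence is that its effect per molecule appears halved. With reversible binders, you therefore cosediment each construct under the conditions used to measure function.

**Question 2. Does this student need new binding measurements at 1 µM actin?**

She does not. Her fragments are covalently attached, and everything unattached will have been removed. Dilution lowers the concentrations of fragment and actin by the same factor, and no fragment can leave the filament or join it from solution. A stock with one fragment per ten protomers still has one per ten after a twentyfold dilution. No binding equilibrium sets her occupancy, so whatever makes binding constants fail to transfer has no bearing on it.

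**Question 3. How should she carry out the comparison?**

First, she takes the occupancy of each sample from its finished stock, as moles of attached fragment divided by moles of actin protomer.

Second, she subtracts the anisotropy of the treated, fragment-free actin from that of each sample to obtain the response.

Third, she plots response against occupancy for both fragments on the same axes.

Fourth, she compares the responses at equal occupancy. Where the plots are linear at low loading, each slope gives the effect per attached molecule, and the ratio of the slopes says how much more effective one cross-linked fragment is than the other.

She should go ahead as planned and use the stock ratios unchanged.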